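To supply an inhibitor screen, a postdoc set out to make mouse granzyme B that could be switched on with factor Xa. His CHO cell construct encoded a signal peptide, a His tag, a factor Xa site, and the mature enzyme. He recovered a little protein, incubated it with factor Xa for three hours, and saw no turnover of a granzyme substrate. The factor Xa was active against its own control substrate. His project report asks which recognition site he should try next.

Most people would swap in another site and leave the rest alone. That could reproduce the failure, because every variant would share a scaffold that may yield little activatable zymogen. Trypsinogen's acidic, enterokinase-cleavable propeptide can help even granzyme B, which does not naturally carry it. Without that segment, a usable site can give no detectable signal. I recommend the following work.

1. Rebuild in the order signal peptide, trypsinogen's acidic propeptide, existing factor Xa site, and mature granzyme B. This is the most important change. Cleavage must expose the exact mature N-terminus, so nothing added upstream stays on the enzyme.
2. Move the tag to the C-terminus. Make a matching construct without the acidic segment, so that tag position cannot explain a difference.
3. Express the pair in parallel. Report yield separately from activity per milligram, because purified mass does not reveal how much protein can be activated.
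4. Follow each with and without factor Xa for at least a day, and choose a time on the plateau. Granzyme B activation can take about that long. Do not assume a weak signal means self-digestion.
5. Calculate the signal window as activated Vmax divided by untreated Vmax.
6. Confirm propeptide loss by immunoblotting, and locate the cut by N-terminal sequencing.
7. Challenge the protein with other proteases it may encounter, since an upstream cut may also activate it. Exclude enterokinase, and activate in serum-free buffer to avoid serum inhibitors.

The evidence for this scaffold comes from few enzymes, a different activator, and one host. The segment may assist folding or site presentation, but the mechanism is unproven. His matched pair will show whether it helps here. If he still needs other sites, he should compare them with the segment in place.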